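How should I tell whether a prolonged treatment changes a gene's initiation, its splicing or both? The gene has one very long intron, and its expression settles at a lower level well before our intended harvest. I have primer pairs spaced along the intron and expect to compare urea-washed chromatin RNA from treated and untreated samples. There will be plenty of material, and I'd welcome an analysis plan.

Prepare both total and chromatin RNA from that harvest, and run every primer pair on each. Faster splicing should tilt a purely nascent treated/control ratio downward along the intron, yet chromatin can show no tilt and suggest initiation alone. Retention of slowly degraded lariats is one unproven explanation.

Begin with the untreated total RNA, using genomic DNA to calibrate the amplicons. Does it decrease toward the 3' end? If so, as in typical long human and mouse introns, lariat degradation exceeds elongation speed and the usual nascent reading is reasonable. With both speeds constant, a treated/control total ratio that increases along the intron means splicing has slowed. If the untreated profile is level or increases, allow for nascent and lariat gradients cancelling. Assign no direction before seeing this profile.

Next, profile polymerase in both conditions. Take the counts from −150 to +400 bp around the first major polyadenylation site over the remaining gene-body counts. As long as termination dwell time stays the same, the fold change in this quotient estimates the change in elongation speed.

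Use that constraint to fit both fractions' ratios at once, with the signal at position x given by:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

You are solving for changes in initiation F and splicing rate ks. L is intron length, v elongation speed and kd lariat degradation speed. The lariat fraction f is 1 in total RNA, while chromatin gets one fitted value for both conditions. Compare a fit with no chromatin lariats, one with f free and one that lets treatment alter kd. Expect the ks change to be good only to within a third to a half.

For a separate estimate, measure mRNA half-life in each condition and multiply the spliced/unspliced ratio by ln(2)/half-life. This gives splice-site cleavage rate, whose change may differ in size from that of ks.

Conclude that only initiation changed when both ratios are flat and cleavage holds steady. Conclude that splicing changed when every fit and the cleavage estimate agree on the direction.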